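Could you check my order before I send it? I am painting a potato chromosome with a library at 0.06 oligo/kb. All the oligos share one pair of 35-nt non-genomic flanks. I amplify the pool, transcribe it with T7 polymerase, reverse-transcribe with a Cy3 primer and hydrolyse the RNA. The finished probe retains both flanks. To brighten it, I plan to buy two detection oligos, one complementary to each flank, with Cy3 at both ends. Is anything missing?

Order the two oligos as planned, checking that each is complementary to its flank as it reads in the finished cDNA. Four secondaries are called for when the probe is a double-stranded PCR product, because both strands hybridize and expose four different flanks. Your reverse transcription and RNA hydrolysis leave a single strand with one flank pair. Two secondaries therefore fill every site, allowing up to five dyes per molecule including the primer's. Their reverse complements would have no probe flank to bind. Hybridize your pair with the probe and wash as usual.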